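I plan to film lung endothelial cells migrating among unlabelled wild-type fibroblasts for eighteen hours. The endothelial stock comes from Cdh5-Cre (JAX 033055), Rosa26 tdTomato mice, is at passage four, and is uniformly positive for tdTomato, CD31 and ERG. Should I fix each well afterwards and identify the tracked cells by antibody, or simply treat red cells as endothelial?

Letting one label define a cell type goes wrong when the sample contains another population that shares it. That is how cells bearing the neutrophil marker Ly6G get counted as macrophages in infected skin.

Your driver does have that weakness in the animal. Besides endothelium and blood lineages, it marks nearly all dorsal root and nodose sensory neurons, probably through brief embryonic activity, although it spares stellate neurons. Hence the use of Tie2-Cre for comparison in dorsal root ganglia.

But those other cells must be present to confuse you. Your whole red stock is independently identified as endothelial by CD31 and ERG, and the fibroblasts have no reporter gene. Treat red cells as endothelial, track them directly in the tdTomato channel, and skip the staining afterwards.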